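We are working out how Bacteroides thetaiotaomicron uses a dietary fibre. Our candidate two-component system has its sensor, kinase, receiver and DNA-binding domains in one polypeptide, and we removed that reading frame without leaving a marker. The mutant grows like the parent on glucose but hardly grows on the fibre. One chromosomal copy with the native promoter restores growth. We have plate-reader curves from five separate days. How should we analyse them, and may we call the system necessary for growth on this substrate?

Go ahead with the standard comparison of parent, mutant and complemented strain, and describe the system as necessary for normal growth on this fibre.

Extra caution is needed when the kinase and regulator are separate proteins and only one is deleted at a time. The survivor may then disturb the cell on its own, and a strain lacking both is needed to settle the matter. In your system, both activities belong to one polypeptide. Deleting its reading frame took them away together, so there is no surviving half to explain the poor growth.

For the analysis, subtract the medium blanks and choose one summary, such as optical density at a fixed time. Average technical wells within each day, giving five replicates per strain and substrate. Calculate the daily differences between mutant and parent, and between complemented strain and mutant, then report their means with 95% confidence intervals. Show glucose alongside the fibre to demonstrate that the mutant is not generally unfit. State the medium and substrate concentration, since your conclusion applies to those conditions.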